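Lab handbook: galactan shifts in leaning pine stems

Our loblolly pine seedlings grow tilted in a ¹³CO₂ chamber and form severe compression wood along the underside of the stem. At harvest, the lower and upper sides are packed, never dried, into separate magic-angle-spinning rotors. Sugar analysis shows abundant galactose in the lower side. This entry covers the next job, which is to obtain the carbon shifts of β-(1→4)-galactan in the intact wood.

Compression-wood galactan is relatively immobile and disordered even when never dried, so mobility selection and INADEQUATE resolve it poorly.

1. Record cross-polarisation proton-driven spin diffusion (CP-PDSD) with 30 ms mixing, which keeps transfer mostly within one residue.
2. Measure the upper, opposite wood identically, because it provides a galactan-poor background.
3. Slice both spectra at 78.5 ppm (4-linked galactose) and 69.5 ppm (terminal), because C4 is the most distinctive carbon.
4. Calculate compression − k × opposite to remove overlap, initially matching cellulose at 89 ppm.
5. Vary k and assign only stationary peaks, because subtraction can create artefacts.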